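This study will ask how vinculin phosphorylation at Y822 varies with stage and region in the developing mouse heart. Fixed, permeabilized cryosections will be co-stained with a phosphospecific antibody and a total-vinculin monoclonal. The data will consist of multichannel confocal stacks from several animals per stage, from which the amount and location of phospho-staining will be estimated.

The primary outcome will be integrated pY822 intensity per unit area of whole cardiomyocytes. Overlap with total vinculin will not be required, because the monoclonal labels adhesions in this tissue while pY822 is predominantly punctate and cytoplasmic. Requiring overlap would exclude much of the specific staining.

Every staining batch will include single-stain controls, no-primary controls and age-matched homozygous Y822F sections. The mutant provides the test of specificity, since the puncta depend on the Y822 residue. Thresholds will be derived from the negative controls before any groups are compared.

Cardiomyocytes will be identified with alpha-actinin and junctions with N-cadherin. Fields will contain complete cell profiles, and thin projections will be reviewed as individual channels and as a merge. Puncta above threshold will be retained even where no total vinculin is visible. Pixelwise ratios between the two vinculin channels will not be interpreted as the fraction phosphorylated.

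Values will be averaged by region within each animal. Stages and regions will then be compared on whole-cell signal, with its cytoplasmic and junctional components reported alongside.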